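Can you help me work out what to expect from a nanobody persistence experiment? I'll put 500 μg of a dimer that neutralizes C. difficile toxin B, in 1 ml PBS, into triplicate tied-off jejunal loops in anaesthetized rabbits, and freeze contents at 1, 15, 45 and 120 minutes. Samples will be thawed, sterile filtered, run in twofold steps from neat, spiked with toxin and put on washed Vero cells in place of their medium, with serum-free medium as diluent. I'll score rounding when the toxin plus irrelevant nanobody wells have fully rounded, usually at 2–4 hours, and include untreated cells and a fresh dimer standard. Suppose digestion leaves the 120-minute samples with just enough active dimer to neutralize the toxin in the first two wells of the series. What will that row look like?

On neutralization alone, you would expect two wells of flat cells followed by rounded ones. However, those two wells also contain neat and half-strength jejunal fluid, which your fresh standard, untreated cells and toxin control all lack. Sterile filtration removes bacteria but passes pancreatic proteases and bile salts, and freezing preserves much of their activity.

That matters because you are washing away the serum that would inhibit trypsin and diluting in serum-free medium. Routine trypsinization rounds Vero cells within minutes at roughly 500 µg/ml, and even tens of µg/ml can do so over 2–4 hours. Your PBS dilutes the loop contents, but fluid that has digested most of 500 µg of dimer probably retains enough activity. Proteases could also degrade toxin or continue digesting dimer in the wells, but neither would protect the cells from direct damage. The gut fluid becomes harmless only on dilution, by which point the dimer is too dilute to protect.

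The row will most likely be rounded all the way across. The first two wells will round or detach from the gut fluid, and the later ones from unneutralized toxin, so you would wrongly read it as no surviving dimer.

Add a cell-compatible protease inhibitor mix at collection and use serum-containing diluent, checking that toxin still works normally. Run each sample without toxin, and titrate fresh dimer in fluid from a PBS-only loop. If the top wells remain toxic, remove bile salts by buffer exchange or purify the dimer before titrating it.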